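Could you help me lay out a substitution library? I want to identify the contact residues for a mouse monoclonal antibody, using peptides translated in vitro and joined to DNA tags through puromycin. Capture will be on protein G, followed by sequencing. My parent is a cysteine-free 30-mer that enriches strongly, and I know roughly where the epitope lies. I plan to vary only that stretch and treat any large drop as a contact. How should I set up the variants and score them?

Add variants outside the epitope, and require agreement among substitutions. In this type of assay, introducing one cysteine can lower enrichment wherever it is placed. If you vary only the epitope, you cannot tell that general loss from a lost contact. Its cause is unsettled, and buffer-only controls do not remove it.

1. Make all 19 substitutions at each candidate position, and run them in triplicate with the parent.
2. Add cysteine, serine and alanine variants at about five positions well outside the epitope, also in triplicate.
3. Compare those controls with the parent. Other flanking changes can shift scores widely in either direction, so look for consistency across positions. If cysteine is consistently lower or higher than the others, exclude it from contact calls. Otherwise, analyse it normally.
4. Check that the parent scores well above a Z of 5. A workable definition of a critical position is then a mean Z below 5 for at least 12 substitutions.

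Report contacts where chemically varied substitutions agree, and reject any that rest on cysteine alone.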